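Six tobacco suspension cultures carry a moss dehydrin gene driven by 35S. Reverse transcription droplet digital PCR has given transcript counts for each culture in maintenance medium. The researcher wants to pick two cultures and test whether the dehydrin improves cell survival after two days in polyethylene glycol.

Droplet counts reflect RNA production balanced against destruction. Osmotic stress can shift either, so a high count in maintenance medium may collapse during the test and conceal protection.

Sample at least three independent flasks per culture, with and without polyethylene glycol, at the assay's dose and timing. Let N be transgene copies divided by copies of a treatment-stable reference. Counts are linear, so retention = N(stressed)/N(control). Pick the cultures with the highest N(stressed). If all lose expression beyond flask-to-flask variation, unchanged survival is inconclusive. Only measuring will show whether this construct is affected.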